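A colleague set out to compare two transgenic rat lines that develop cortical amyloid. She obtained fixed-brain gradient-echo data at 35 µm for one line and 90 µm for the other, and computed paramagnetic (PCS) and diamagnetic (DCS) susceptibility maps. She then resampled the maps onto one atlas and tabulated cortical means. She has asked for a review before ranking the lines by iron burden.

The ranking should wait, because a shared atlas grid does not undo reconstruction at different resolutions. In fixed amyloid-bearing mouse cortex, larger voxels push the DECOMPOSE-QSM components in opposite directions, with PCS going up and |DCS| going down. If rats behave similarly, the 90 µm line will appear to hold more iron for purely technical reasons. Support for this is slim even in mice, and rat plaques may differ in size and iron content, so she needs to test it.

She should return to the denoised complex 35 µm data and truncate k-space to 50, 70 and 90 µm, preserving the field of view. Each copy needs its own unwrapping, background removal, per-echo inversion and decomposition, using kernels of unchanged physical size. After masking vessels and artifacts, she should graph both components, net susceptibility and |DCS|/(|DCS|+PCS) against voxel size in the same cortex. Any drift is technical, since the tissue is identical.

She can then compare the lines at 90 µm. PCS is not specific to iron, so a remaining difference still needs histological support.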